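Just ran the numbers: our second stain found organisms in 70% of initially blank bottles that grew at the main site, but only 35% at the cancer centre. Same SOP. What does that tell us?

Most likely the two sites have different things in their blank bottles, so the gap alone doesn't show that the cancer centre stains badly. Check the counts first, though: 14 of 20 against 7 of 20 is only borderline evidence, especially if several bottles came from one patient.

My first suspect is more yeasts at the cancer centre. A second stain such as Wayson picks up most faint Gram-negative rods but few missed yeasts, possibly because sparse clumps never reach the slide. This may vary with stain and bottle, so calculate each site's rescue rate separately for yeasts, Gram-negatives and Gram-positive cocci. Similar rates within groups point to organism mix.

Very high white counts in leukaemia can also trigger a flag before organisms are visible, antibiotics can leave them sparse or distorted, and rapidly growing mycobacteria stain poorly. Next, check the first Gram. If the main site misses more easy positives, its second stain has more to rescue. Finally, the same SOP can hide differences in reagent age, microscope and reading time.

If a gap remains, swap 20 to 30 slide pairs between sites for blind rereading, with some negatives mixed in. Organisms found on the original Grams point to the first read, while new finds on second stains point to the second. If slides stay blank, stain duplicate smears at both sites and compare bottles by time to flag, white count and antibiotics.

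Retrain or replace reagents if the problem follows the site, and try a cytospin, acid-fast stain or, for yeasts, acridine orange if it follows the specimens. Meanwhile, keep subculturing and reincubating every blank bottle, since two blank smears don't exclude candidaemia.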